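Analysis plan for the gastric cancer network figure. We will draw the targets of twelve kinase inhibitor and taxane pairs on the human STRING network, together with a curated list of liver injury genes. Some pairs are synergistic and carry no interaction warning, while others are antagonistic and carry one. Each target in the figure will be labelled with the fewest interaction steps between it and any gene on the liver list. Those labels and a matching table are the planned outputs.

Distances will be calculated by ordinary shortest paths.

Path length becomes misleading when it is used to tell groups of drug pairs apart by their warnings. With these drug classes, synergistic pairs without warnings lie nearer than antagonistic pairs with warnings to both toxicity and disease genes in most cancers. Such a comparison would call for network propagation followed by enrichment. Our output, however, is a count of steps for each target, and a shortest path is that count by definition.

We will first fix the STRING release and the edge confidence cutoff, then map the targets and liver genes to network identifiers. Treating every retained edge as one step, we will run a breadth-first search from each target until it reaches a liver gene. The table will give the distance, all liver genes tied at that distance, and one route for drawing. A target that is itself on the list will receive zero, and one with no route will be marked unreachable.

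We will label the figure with these counts as they stand.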